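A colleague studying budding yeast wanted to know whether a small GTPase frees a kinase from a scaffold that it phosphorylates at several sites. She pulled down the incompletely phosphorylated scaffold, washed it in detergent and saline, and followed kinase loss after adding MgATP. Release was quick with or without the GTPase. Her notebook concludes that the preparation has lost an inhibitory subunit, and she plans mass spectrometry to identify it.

The missing inhibitor could simply be ADP. If the washes removed it from the active site, ATP no longer had to wait for its departure, leaving the GTPase nothing to speed up.

She should first soak the beads in 10 µM ADP with 10 mM MgCl₂ until further soaking stops lowering ATP-driven release. Then, skipping any rinse, she should compare buffer, 100 µM ATP, GTPase, and both together against unsoaked beads. Support for this remedy comes from one other complex, so if soaking changes nothing, her subunit search becomes reasonable.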